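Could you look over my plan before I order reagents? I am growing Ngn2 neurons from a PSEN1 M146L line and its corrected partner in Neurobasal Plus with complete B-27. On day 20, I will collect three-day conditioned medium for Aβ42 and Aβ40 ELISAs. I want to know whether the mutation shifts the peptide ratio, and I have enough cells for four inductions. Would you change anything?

Keep your medium. Antioxidants become a concern when you compare respiration or oxidative stress, since they may conceal a mutant's weakness. That work calls for B-27 minus antioxidants from day 5 and measurements through day 20, piloted in both media because labs disagree about the effect. Your readout is secreted amyloid, which can be measured in complete B-27. Collect over equal intervals, include a cell-free medium blank, and confirm that both peptides fall within their standard curves. Then compare Aβ42/Aβ40, treating each induction as one replicate.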